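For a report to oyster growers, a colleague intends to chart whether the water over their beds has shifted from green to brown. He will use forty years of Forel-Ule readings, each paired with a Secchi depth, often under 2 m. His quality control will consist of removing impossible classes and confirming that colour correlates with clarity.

Both checks can pass when classes 12-21 are missing for years, a pattern known from limited coastal monitoring. He should also tally, annually, the samples at 2 m Secchi depth or less and how many score at least 12.

A long run with almost none, despite plenty of turbid water, calls for equipment records. Observers might rarely have used the brown standards, or the water might truly have been greener. Unless records decide it, he should chart the trend with and without that entire run and tell the growers the shift is unresolved.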